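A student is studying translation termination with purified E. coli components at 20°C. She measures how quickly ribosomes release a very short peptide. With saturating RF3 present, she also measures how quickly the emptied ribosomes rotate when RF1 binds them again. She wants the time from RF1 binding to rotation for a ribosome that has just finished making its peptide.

Question 1. Can she add her two times?

No. First terminations include a slow, RF3-independent activation step that rebinding skips and peptide release does not explain. Her sum could be tenfold too short.

Question 2. What should she measure?

She should time rotation from the first RF1 binding to ribosomes carrying peptidyl-tRNA, recording for six minutes with long-lived dyes and keeping later bindings separate.

Question 3. How much does temperature matter?

It matters greatly. She should plan for about 30 s at 20°C, but only about 1 s at 30°C.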